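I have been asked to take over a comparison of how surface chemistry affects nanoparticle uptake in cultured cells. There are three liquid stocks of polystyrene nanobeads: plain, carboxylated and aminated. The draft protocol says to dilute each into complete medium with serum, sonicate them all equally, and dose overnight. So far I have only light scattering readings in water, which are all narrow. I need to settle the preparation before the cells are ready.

Before anything else, I will divide each dilution in medium between two tubes, vortex one, sonicate the other, and size both at once beside bead-free medium. Equal sonication sounds fair, but it can clump aminated beads while leaving the other two dispersed. Clumps reach and enter cells differently, so I could mistake my own handling for surface chemistry.

If only the sonicated tube broadens, that step goes. If both look bad, I will examine the medium, concentration and stock. A zeta potential near zero won't settle anything, because vortexed aminated beads can lose their charge and still start out mostly single.

For each surface I want the gentlest handling that repeatedly gives one main peak near bead size and a polydispersity index of about 0.2 or less, backed by electron microscopy. The dispersions must match even if the treatments differ.

Aminated beads can still drift overnight, so I will mix them last and measure again at harvest. The effect is unexplained and only narrowly documented, so my own tubes get the final say.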